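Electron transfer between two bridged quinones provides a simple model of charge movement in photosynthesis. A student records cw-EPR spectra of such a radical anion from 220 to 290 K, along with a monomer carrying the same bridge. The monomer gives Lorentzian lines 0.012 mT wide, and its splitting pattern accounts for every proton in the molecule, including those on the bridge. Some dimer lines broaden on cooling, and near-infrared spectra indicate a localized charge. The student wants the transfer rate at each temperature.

The ordinary two-site simulation is appropriate. A monomer's apparent width becomes a misleading input when it conceals unresolved couplings, because hopping averages those couplings and narrows their contribution by up to √2. Holding that width fixed then makes the simulated dimer too broad. Here every proton already appears in the splitting pattern, so no significant coupling remains inside the width, and ENDOR is unnecessary.

Fit the monomer at each temperature to obtain its couplings and line width. Give both sites these parameters, and let each nucleus couple only while the electron occupies its site. Keep the parameters fixed and vary the rate, k, until the simulation matches the dimer.

The selectively broadened lines carry most of the information. Toward fast exchange, their added relaxation rate is approximately Δω²/(8k), where Δω is the angular frequency difference between the sites. Estimate the uncertainty from the rates that raise the root-mean-square deviation by 5%. Before making an Eyring plot, omit temperatures at which a similarly sized, fully delocalized dimer shows broadening from slow tumbling.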